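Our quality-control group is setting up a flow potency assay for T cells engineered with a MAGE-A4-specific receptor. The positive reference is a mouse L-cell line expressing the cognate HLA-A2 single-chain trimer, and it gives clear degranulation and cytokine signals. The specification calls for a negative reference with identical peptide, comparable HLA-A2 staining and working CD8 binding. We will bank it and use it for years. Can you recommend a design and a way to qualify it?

I recommend the V152E heavy-chain substitution, using mature-protein numbering. It is a stronger candidate than the widely cited K66A, which may leave enough recognition to activate sensitive T cells. Linking the peptide also does not ensure that a K66A trimer will be expressed normally. Such a reference could miss both your background and your staining specifications.

Qualify the design in three stages.

1. Screen V152E and several other helix mutants transiently, each carrying the MAGE-A4 peptide. After about three hours with your product, a passing mutant gives no more CD107a, IFN-γ or TNF than untransfected L cells do.
2. Derive stable, brightly staining clones matched to the positive reference, and apply the same criterion before banking.
3. Show that a nonstimulatory trimer bearing the mutation increases the response to scarce wild-type agonist on the same cell. This serves as your CD8 test.

The precedent is narrow, covering two specificities with CHO cells as presenters. Requalify the reference for every new receptor, and do not assume that the design carries over to another HLA allele.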